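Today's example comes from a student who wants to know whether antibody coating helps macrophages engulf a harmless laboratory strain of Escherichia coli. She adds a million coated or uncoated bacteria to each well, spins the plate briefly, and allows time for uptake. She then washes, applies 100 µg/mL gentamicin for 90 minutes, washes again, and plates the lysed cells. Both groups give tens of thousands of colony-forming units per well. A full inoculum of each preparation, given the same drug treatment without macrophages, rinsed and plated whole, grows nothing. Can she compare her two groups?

A hasty verdict that her dose was too low would throw away a sound experiment. Let us recall when that worry is justified. With Bordetella bronchiseptica, cytotoxicity favors an antibiotic step of only 30 minutes, and complete killing in that time can take about 1 mg/mL. Recovery may be just 0.01% of input, so even rare survivors outside the cells can outnumber the bacteria inside. There you would titrate until nothing grows, and you would skip the spin to protect the macrophages.

Now look at her samples without macrophages. She treated the entire inoculum, plated all of it, and found no colonies. Her dose already clears exposed bacteria, so incomplete killing cannot explain counts in the tens of thousands. Her harmless strain also gives her no reason to abandon centrifugation.

She should therefore keep her protocol. For each well, she multiplies the recovered count by 100 and divides by the input count. She then compares those percentages across independent experiments and reads a consistently higher value for coated bacteria as evidence of greater uptake.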